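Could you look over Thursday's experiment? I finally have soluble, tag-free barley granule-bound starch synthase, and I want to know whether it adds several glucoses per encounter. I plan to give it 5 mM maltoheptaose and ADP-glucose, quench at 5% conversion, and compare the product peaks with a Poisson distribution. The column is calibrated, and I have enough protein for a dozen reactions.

Spend that protein on parallel time courses with maltononaose and maltotriose. This enzyme looks distributive on short chains but apparently turns processive at about eight glucoses, where activity roughly triples. Maltoheptaose sits on the boundary, so its faster-reacting product can beat the Poisson prediction without staying bound.

Measure relative rates, k, for each length n at subsaturating acceptor, then simulate molar concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Compare both time courses with this distributive model at equal glucose incorporation. An early excess tail supports processivity. The threshold rests on indirect evidence, so check where your own rates jump.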